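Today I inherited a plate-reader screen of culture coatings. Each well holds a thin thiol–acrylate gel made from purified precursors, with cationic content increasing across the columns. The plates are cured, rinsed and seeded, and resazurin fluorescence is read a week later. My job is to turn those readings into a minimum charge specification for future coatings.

I cannot set that threshold yet. Rinsed gels can suppress colonization despite clean precursors, probably through leachable residues, and high charge can hide the problem. I will dialyze cured coatings against a large water bath for several days, changing it daily, and prepare matching rinsed plates. After identical disinfection and equilibration, I will seed both together and compare cationic-to-neutral signal ratios, confirming them with cell counts. If neutral wells catch up, the threshold reflected processing. Recovery has little testing across cell types, so this comparison must decide it for ours.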